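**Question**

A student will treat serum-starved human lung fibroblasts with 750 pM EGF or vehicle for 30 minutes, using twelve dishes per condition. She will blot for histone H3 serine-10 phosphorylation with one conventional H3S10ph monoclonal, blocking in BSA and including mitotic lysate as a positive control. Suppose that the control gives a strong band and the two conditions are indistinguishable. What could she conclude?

**Model answer**

Her whole measurement rests on one probe recognising one patch of a molecule. Such a probe counts only the patches available to it, so a covered or altered target seems to be missing. In bacterial biofilms, for example, RNA bound to extracellular DNA fibres is nearly invisible to hybridisation probes until some of the DNA is digested away.

On H3, the interference comes from the adjacent residue: many H3S10ph antibodies fail when lysine 9 is dimethylated. Phosphate added to those tails would leave her bands unchanged, and she would wrongly call the cells unresponsive. The mitotic control shows only that the antibody detects some phosphorylated H3. She could therefore conclude no more than that the form it recognises has not detectably risen.

In starved fibroblasts, EGF can raise H3K9me2S10ph with no detectable rise in S10ph alone, although findings vary among laboratories and she should establish whether hers behave this way. She needs a dual-mark antibody, validated against 0.5 and 1 µg spots of unmodified, K9me2, S10ph and doubly modified peptides. After confirming matched cell cycle profiles, since mitotic cells are rich in the dual mark, she should run it beside the conventional antibody and report two separate fold changes.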